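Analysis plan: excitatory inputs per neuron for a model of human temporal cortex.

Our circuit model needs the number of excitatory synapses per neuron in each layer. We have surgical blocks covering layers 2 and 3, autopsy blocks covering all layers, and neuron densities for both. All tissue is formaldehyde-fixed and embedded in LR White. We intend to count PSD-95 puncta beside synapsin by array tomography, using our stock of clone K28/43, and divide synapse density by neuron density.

The PSD-95 clone must be settled before any ratio is calculated. K28/43 labels surgical cortex well but can give almost no specific signal in identically processed autopsy cortex. Because our deep layers come only from autopsies, the model could inherit a false shortage of deep excitation.

1. We will test the sibling clones K28/77, our first choice, K28/74 and K28/37, titrating on serial 70 nm sections from several donors of each tissue source.
2. We will co-label with synapsin and an independent PSD-95 antibody and exclude lipofuscin. Puncta should usually span two or more sections, adjoin synapsin and avoid nuclei.
3. With synapses defined by the reference marker, we will rank clones by synapses detected per volume and by the fraction of their puncta that are synaptic.
4. We will use one clone for every block, then divide each layer's synapse density by its neuron density.
5. Any density drop must recur with a second clone before entering the model.

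The autopsy evidence is thin and supplies no correction factor. Working clones may still undercount, so we will compare sources in layers 2 and 3 and report their estimates separately.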